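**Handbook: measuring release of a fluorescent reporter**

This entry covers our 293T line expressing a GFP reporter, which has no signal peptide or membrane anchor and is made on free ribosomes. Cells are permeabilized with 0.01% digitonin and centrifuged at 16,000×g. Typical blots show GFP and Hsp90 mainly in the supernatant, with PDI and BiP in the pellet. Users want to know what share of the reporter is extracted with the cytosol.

A supernatant prepared at this speed overstates free protein when the target enters the ER, because small transport vesicles remain suspended with their cargo. Such targets need a 100,000×g spin, a vesicle marker and an accessibility test. This reporter has no signal peptide or anchor and does not enter that pathway, so the ordinary single spin answers the question.

1. Incubate about two million cells in 100 µl of isotonic buffer with 0.01% digitonin for 10 minutes on ice. This opens the plasma membrane while sparing the ER.
2. Centrifuge at 16,000×g for 10 minutes at 4°C, and remove the supernatant carefully, since carried-over cells would add unreleased GFP.
3. Load equal cell equivalents of both fractions so that their bands can be compared directly.
4. Probe for Hsp90 to confirm permeabilization, and for PDI or BiP to confirm that the treatment was gentle.
5. Using unsaturated bands, calculate supernatant / (supernatant + pellet). Report this as the share of reporter extracted with the cytosol.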